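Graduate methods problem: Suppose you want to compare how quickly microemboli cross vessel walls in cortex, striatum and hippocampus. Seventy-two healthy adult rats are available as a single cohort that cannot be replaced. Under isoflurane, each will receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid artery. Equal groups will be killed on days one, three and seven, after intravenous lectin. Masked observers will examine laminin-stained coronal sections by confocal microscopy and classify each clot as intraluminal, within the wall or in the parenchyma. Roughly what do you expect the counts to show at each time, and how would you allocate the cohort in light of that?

If the clots stayed where they lodged, you would expect mostly intraluminal ones on day one, a growing share within the wall by day three, and many outside the vessel by day seven. That timing comes from my recollection of rodent embolus extravasation and is only approximate.

Several features of the preparation could distort the counts. Lectin will miss occluded segments, but laminin outlines them regardless of flow. Isoflurane dilates cerebral vessels and may shift where clots lodge, but it is brief and common to all groups. The hippocampus should receive emboli, since the rat's internal carotid contributes substantially to its posterior cerebral circulation.

The fibrin itself is harder to dismiss. Besides plugging vessels, it binds plasminogen and tissue plasminogen activator and accelerates its own digestion. Healthy rats have intact fibrinolysis, and clots this small could dissolve or wash out within hours. I would therefore expect most to be gone by day one, with fewer still on days three and seven, although the extent is a guess that depends on how they were prepared. The parenchymal percentage could then rise simply because intraluminal clots disappear, and regional differences in lysis could look like differences in crossing speed.

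Numbers matter too. If a tenth of the clots persisted, a twentieth of those lay in hippocampus, and you sectioned a tenth of it, you would see five per rat. At one percent persistence, many rats would give you none. Committing 24 animals to each day thus carries a real risk of exhausting the cohort on nearly empty sections.

I would first use nine rats, three each at two hours, one day and seven days, and count absolute clots per tissue volume in each region. If enough persist, allocate the remaining 63 as 21 per day and report absolute counts in each compartment. If they do not, switch those animals to non-degradable microspheres of similar size, accepting that your conclusions will then concern persistent emboli.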